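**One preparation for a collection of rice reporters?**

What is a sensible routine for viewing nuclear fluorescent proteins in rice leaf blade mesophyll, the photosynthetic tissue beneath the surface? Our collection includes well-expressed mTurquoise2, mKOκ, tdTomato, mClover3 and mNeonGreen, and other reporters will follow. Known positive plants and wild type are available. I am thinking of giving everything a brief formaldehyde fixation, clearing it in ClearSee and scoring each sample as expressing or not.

A quick pass with that routine would score some expressing plants as negative. In cleared rice mesophyll, nuclear mTurquoise2, mKOκ and tdTomato stay bright after 1.5 hours of fixation. mClover3 needs scraping and three hours. mNeonGreen shows only weakly at cut edges, and neither scraping nor overnight fixation adequately preserves it. Sort your samples by reporter first.

For the four that can be cleared, follow these steps.

1. For mClover3, scrape the upper surface two or three times with a razor blade.
2. Put 5 mm segments in 4% formaldehyde, freshly made from paraformaldehyde, with 0.1% Silwet L-77.
3. Fix under vacuum at room temperature for 1.5 hours, or three for mClover3. Release and reapply the vacuum five times at the start, then every 15 minutes.
4. Give two one-minute washes in phosphate-buffered saline (PBS).
5. Agitate gently at room temperature in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. Allow four days to four weeks, changing it every one to three days. Young leaves need only four days.

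Image mNeonGreen live. Scrape a 4 cm segment in the same way, transfer it to PBS and mount it with the scraped face towards the objective. Expect clear nuclei among some autofluorescent structures. Scraping removes some mesophyll, so confirm that your cells survive.

These results cannot be assumed for other reporters, weak promoters, non-nuclear fusions, other cell types or other grasses. For those, image live, fixed-only and cleared pieces of a known positive leaf, scraping the uncleared ones just before viewing. Match each with identically treated wild type at the same depth and settings, and compare edges with centres.

Keep the preparation if signal stays distinct from background throughout. If it fades on clearing or survives only at edges, try scraping plus three hours of fixation and recheck. If that fails, or fixation alone removes the signal, image live or switch reporters.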